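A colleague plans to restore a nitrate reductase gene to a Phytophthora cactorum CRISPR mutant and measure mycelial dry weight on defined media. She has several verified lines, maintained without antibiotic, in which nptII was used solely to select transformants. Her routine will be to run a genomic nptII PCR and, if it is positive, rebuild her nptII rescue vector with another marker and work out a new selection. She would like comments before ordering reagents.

These lines have been growing without G418, so their marker may no longer work. In Phytophthora sojae, knock-outs kept this way often lose resistance while retaining the PCR band. Her test could therefore send her off to rebuild a usable vector. I suggest the following trial first.

She should keep several lines in drug-free subculture, as some may hold on to partial resistance, and then plate each on G418 alongside wild type and a resistant line. In P. sojae, 50 μg/ml serves for both testing and selection, and her controls will show whether it suits her strain. Any growth disqualifies a mutant. This deserves the most care, because a weakly resistant recipient fills the selection plates with false positives.

Next she should run RT-PCR for nptII, with actin and the resistant line as controls, and pick a fully sensitive mutant without detectable transcript, whatever its genomic PCR says.

The rescue gene needs synonymous changes at the original guide sites, in case Cas9 and the guide are still there. She can deliver it with fresh nptII by PEG-mediated protoplast transformation and select on G418. A share of that protoplast batch must get the same treatment and plating without plasmid. Finally, she should purify and genotype the colonies and confirm nitrate reductase expression before weighing anything, since a resistant colony need not carry the intended construct.

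Is this sure to work? No. She can rely on it for gene replacement in an Avr1b-1 knock-out of P. sojae P7063, where a sensitive, transcript-negative recipient gives real transformants and no colonies without plasmid. In P. cactorum it is worth an attempt, with the no-plasmid plate as the judge. If none of her lines gives a clean background, her second marker is the next move. I recommend holding the order and setting up the growth plates.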